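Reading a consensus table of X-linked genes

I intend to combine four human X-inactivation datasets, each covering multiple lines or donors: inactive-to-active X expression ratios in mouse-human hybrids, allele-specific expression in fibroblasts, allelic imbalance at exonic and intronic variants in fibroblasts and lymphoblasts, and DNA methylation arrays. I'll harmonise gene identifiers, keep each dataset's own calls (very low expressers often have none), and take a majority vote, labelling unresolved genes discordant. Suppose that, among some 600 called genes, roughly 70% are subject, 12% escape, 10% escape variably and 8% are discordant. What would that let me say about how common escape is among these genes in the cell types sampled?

Of 600 genes, your percentages correspond to about 420 subject to inactivation, 72 escaping, 60 escaping variably and 48 discordant.

The missing calls for very low expressers would matter if you were extrapolating to every X-linked gene, but your claim concerns the called genes, so the denominator is appropriate. The methods also differ in their thresholds, and methylation is an indirect measure, so some borderline genes could change category. However, each dataset covers several lines or donors, the vote limits the influence of any one method, and unresolved genes remain visible. Counting every discordant gene as escaping would only raise the total from 22% to 30%, leaving the overall picture intact.

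You can say that escape is a substantial minority behaviour among these genes in the sampled cell types. About one in eight escapes consistently, and a little over one in five escapes in at least some lines or donors, rising to three in ten at most if the discordant genes are included. About 70% are subject to inactivation.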